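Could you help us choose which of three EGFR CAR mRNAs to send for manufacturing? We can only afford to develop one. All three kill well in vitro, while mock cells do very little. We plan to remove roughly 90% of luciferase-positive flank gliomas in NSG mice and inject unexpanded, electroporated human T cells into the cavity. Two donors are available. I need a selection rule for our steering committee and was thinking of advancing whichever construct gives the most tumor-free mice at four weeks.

Rank the constructs on tumor burden during days 2–8. In this setting, unexpanded T cells with no CAR can clear roughly 80–100% of tumors within a month. Your proposed ranking could therefore reflect chance, or lead you to abandon an active construct because it ties with mock. Alloreactivity and high local cell ratios are possible causes. The useful distinction is that CAR killing comes early, while background regression tends to begin around day 8.

1. Settle the cell process first. Consider about five days of expansion, which can lessen graft-versus-host disease and background remission. Even then, expect around half of controls to clear.

2. Pilot both donors. Measure how long each CAR remains expressed, when mock tumors start shrinking, and the standard deviation σ of the change in log bioluminescence. The planning figures are thinly supported, and the timing applies to two doses of expanded cells, so verify it for your regimen. Then fix the analysis window.

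3. Set a postoperative imaging cutoff and randomize eligible mice within donor. Otherwise, a construct could win by being assigned smaller remnants.

4. Run the candidates alongside saline, same-donor mock cells, and an irrelevant CAR.

5. Image after resection and on days 2, 4, 6, and 8. Calculate each mouse's change in log signal over the chosen window, and compare arms accounting for donor.

6. Use about 16(σ/Δ)² + 1 mice per arm, where Δ is the smallest difference that would alter your choice. If σ were 0.4 log and Δ were 0.5 log, you would need 12. This gives about 80% power for one comparison at two-sided 5% significance, so allow more for multiple comparisons.

7. Advance the construct with the greatest early reduction, provided it beats both T cell controls. Beating saline is insufficient. Report four-week remission as secondary, and if the leaders are indistinguishable, decide on tolerability and ease of manufacture.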